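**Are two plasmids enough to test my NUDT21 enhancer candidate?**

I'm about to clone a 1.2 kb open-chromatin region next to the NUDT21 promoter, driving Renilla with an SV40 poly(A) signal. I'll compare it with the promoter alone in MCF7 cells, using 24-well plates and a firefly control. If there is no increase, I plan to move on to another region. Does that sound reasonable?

**Best answer:** You need four. NUDT21 has alternative 3′UTRs, and with its promoter in MCF7, a working enhancer can look neutral or even repressive with SV40 while increasing output from a weak proximal poly(A) site.

Keep your pair and make copies in which NUDT21's proximal site, with about 100 bp of surrounding sequence, entirely replaces the SV40 signal. Transfect equal moles (400 ng per well for 5,000 bp) with 100 ng firefly, and measure 24 hours later.

For each ending, divide Renilla/firefly with the enhancer by Renilla/firefly without it. Then divide the proximal result by the SV40 result. Expect around two to five for a responsive combination. If it's indistinguishable from one, SV40 was adequate here.

A high value probably reflects more transcripts being processed, but examine stability, start sites and read-through before claiming that. Whether cleavage, elongation or termination is the target remains open.

Reporter gains needn't mean more endogenous product, either. Before moving on, delete or silence the region and measure isoforms alongside total mRNA, both at rest and after activation.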